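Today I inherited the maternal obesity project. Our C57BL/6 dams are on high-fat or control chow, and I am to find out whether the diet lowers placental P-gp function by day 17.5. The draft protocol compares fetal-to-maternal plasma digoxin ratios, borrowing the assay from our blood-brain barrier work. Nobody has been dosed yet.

Would digoxin even meet the pump? Here P-gp lies between two syncytial layers, and something narrow that crosses membranes poorly can apparently take the connecting gap junctions instead. A flat result would tell me little, however well the drug performs in brain.

I'll infuse paclitaxel to steady state, since it is wide and lipophilic. Diet might shift binding, so I need equilibrium dialysis of fetal and maternal plasma on both diets. My readout becomes total ratio × fetal free fraction/maternal free fraction. That shortcut is only inferred, so I'll add inhibitor-treated dams to check responsiveness.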